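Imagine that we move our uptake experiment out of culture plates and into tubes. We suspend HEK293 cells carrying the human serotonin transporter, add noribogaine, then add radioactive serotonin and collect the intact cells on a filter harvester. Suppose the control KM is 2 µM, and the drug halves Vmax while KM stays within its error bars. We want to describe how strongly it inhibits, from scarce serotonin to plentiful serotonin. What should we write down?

Most of you will say "noncompetitive, so one IC50 covers it." But you have only inferred that constancy, and noribogaine doesn't honor it. Go from 0.1 to 10 µM serotonin, with the higher concentration in the preincubation too, and its IC50 comes down by a factor of about three.

So we measure potency directly, with four racks of tubes, each holding a full noribogaine series and its own controls. Two racks are assayed at 0.1 µM serotonin, far under KM, and two at 10 µM, well over it. Every rack gets ten minutes with the drug beforehand. In one rack of each pair, unlabeled serotonin is there for those ten minutes as well. That is the detail to underline, because our original experiment never included it. Then add tracer, filter while uptake is linear, subtract background and fit four IC50s. Keep the cells intact, since radioligand binding to membranes in high sodium shifts the opposite way.

Next, repeat the saturation curves with matched preincubations and fit the competitive and uncompetitive constants, Kic and Kiu. Multiply control KM by (1 + I/Kic)/(1 + I/Kiu), with I the drug concentration. Compare the answer with your measured KM interval. Could you have told it from no change?

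Is this procedure certain to settle things? No. Noisy curves can hide a threefold difference, so you may need more replicates. Even a clear shift won't prove its molecular cause. And whether other seemingly noncompetitive drugs, other transporters or neurons behave like this is an open question, which you would answer by running the curves there.

For our tubes, though, we have a rule. If both pairs give constant IC50s with tight intervals, write "noncompetitive over this range." If only the serotonin-preincubated pair shows a fall, write "depends on prior exposure." If both pairs show a fall, write "has an uncompetitive component."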